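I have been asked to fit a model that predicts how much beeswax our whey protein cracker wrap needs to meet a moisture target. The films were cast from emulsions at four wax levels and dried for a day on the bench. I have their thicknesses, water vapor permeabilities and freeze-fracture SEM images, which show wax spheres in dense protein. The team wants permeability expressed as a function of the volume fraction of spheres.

Normally I would fit a particles-in-a-matrix equation, but these images cannot justify it. SEM of a coated fracture records mostly relief, so waxy skins can merge visually with the protein. Continuous skins would resist vapor in series with the core, and my fit would wrongly credit the spheres.

Before fitting anything, I need stained cross-sections. I will recast each formulation with Sudan III added to the wax before emulsifying, keeping the drying unchanged. Using differential interference contrast at about 200×, I will look for colored bands at both faces, against a wax-free control. The underside counts even though wax floats.

I will also watch spare emulsion for creaming at the drying temperature throughout drying, and survey each face by SEM at 1000–2500×. Contact angle, gloss and permeability can only corroborate.

If dye fills the thickness and the surfaces agree, the particle model is reasonable. Bands plus spheres mean partial stratification, and the model must allow for layers. Evidence for such hidden layers comes from just one formulation, so my sections will decide.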